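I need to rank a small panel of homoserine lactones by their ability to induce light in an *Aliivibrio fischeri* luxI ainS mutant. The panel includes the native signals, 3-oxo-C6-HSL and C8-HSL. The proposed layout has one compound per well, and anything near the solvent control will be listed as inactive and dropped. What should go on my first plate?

A compound can give hardly any light alone and still be sensed. HAI-1 does this in a *Vibrio harveyi* strain lacking luxM and luxS. Midway through exponential growth, it is about a thousand times less effective at producing light than equimolar AI-2, but adding it to low AI-2 gives around twice the output. The picture isn't consistent from lab to lab, and *A. fischeri* is wired differently, so I have to find out what my mutant does.

I'll first titrate 3-oxo-C6-HSL to locate a dose that gives measurable light well short of the maximum. Then I'll test every other compound at matched concentrations, both alone and on top of that dose. Solvent and the low dose by itself will be my controls. I'll use three independent cultures, diluted identically, and read light per OD600 at one predetermined time.

That gives me two ratios per compound: its light relative to solvent, and the mixture's light relative to the low dose. I'll rank them separately and retain any compound that reproducibly shifts either one.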